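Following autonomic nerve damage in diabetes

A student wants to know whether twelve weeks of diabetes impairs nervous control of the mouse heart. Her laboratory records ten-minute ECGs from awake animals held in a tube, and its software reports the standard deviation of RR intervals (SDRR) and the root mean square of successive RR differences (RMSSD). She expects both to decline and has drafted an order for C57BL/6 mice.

Measure baseline variability in candidate strains, in that same tube, and choose one with room to fall. Restrained C57BL/6 mice start so low that even infarction barely reduces either index. C57BL/6 × 129/Sv F1 hybrids start three to four times higher and drop roughly 60–80% after infarction, although that operation kills about half. The student should therefore record a few healthy mice of each background and favour hybrids if their values are severalfold higher. Findings differ between laboratories, and applying them to diabetes is an extrapolation, so she should also pilot the diabetic response and losses.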